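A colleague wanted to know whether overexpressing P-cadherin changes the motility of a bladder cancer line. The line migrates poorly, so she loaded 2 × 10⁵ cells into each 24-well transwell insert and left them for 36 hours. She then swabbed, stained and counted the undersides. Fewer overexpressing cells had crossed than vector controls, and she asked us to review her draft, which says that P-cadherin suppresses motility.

Most people would likewise give a slow line more cells and more time. But stickier cells hold each other on top of a crowded membrane, so even faster cells can appear slower. Her conclusion should wait. She should repeat both lines at about 2 × 10⁴ cells per insert, fixing at the earliest countable time, while both remain mostly single on top. Her original density should run alongside for the same duration. If the overexpressor-to-control ratio differs between densities, she should report both and judge individual motility from the sparse inserts.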